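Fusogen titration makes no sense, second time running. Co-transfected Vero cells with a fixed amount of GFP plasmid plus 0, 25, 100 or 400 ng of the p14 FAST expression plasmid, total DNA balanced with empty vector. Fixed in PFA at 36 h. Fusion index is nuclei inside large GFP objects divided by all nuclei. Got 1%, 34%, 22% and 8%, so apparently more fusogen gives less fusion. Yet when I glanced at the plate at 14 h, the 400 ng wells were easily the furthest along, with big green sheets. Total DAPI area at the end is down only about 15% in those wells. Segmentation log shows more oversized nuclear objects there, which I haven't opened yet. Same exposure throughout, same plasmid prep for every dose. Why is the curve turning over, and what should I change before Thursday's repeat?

Your index is most likely missing the most advanced syncytia. Dying syncytia can lose GFP while still attached, so their nuclei score as unfused. Those nuclei also cluster tightly and get merged or rejected as oversized. Both fit the early green sheets and modest loss of DAPI area, but check the images to confirm.

1. Open those oversized objects with the nuclear and GFP masks overlaid. Nuclear clusters outside the GFP mask point to dark syncytia. A lower threshold or whole-cell stain helps if GFP is merely diluted, but may miss dead sheets.

2. Lift the size limit and identify syncytia from DAPI alone by merging closely spaced nuclei, with cutoffs that find almost none at 0 ng. Recalculate as DAPI area inside clusters or large GFP objects, counted once, divided by total DAPI area. Check a few fields by hand, since overlapping nuclei still read low. This may rescue both runs.

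3. Look for bare patches and condensed nuclei. Overgrown syncytia die and detach, though a 15% loss of area suggests this is only part of it.

For Thursday, fix replicate plates at about 8, 12 and 16 hours, and use 0, 6, 12, 25, 50, 100 and 400 ng, still balanced with empty vector. Add PFA straight to the medium to 4% final so the sheets stay attached. Use the time when the top dose is well fused but still intact and green. Report GFP area, cluster area and total DAPI area alongside the index. If nuclei remain inseparable, report syncytial area as a fraction of the monolayer.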